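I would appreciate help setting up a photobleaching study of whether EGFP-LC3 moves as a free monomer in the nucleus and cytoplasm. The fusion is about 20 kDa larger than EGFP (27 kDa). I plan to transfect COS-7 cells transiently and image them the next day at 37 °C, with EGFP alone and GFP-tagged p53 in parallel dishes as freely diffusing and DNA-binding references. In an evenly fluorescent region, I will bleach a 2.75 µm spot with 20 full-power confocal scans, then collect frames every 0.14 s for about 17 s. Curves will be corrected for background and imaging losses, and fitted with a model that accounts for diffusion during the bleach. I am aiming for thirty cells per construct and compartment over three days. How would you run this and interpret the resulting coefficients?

Start from the size prediction: for compact proteins, diffusion scales with the inverse cube root of mass, so a 47 kDa monomer should move at about 0.83 times the EGFP rate, or slightly less if elongated.

Overexpression could produce aggregates that slow recovery. However, LC3 aggregates generally appear as puncta, which you are avoiding, and excess protein tends to saturate binding partners and increase the free fraction. Aggregation is therefore unlikely to explain substantial slowing in dim, uniform cells. Your existing images let you check whether the coefficient varies with brightness.

Speed is the other concern, since EGFP, at roughly 20 to 40 µm²/s, crosses your spot within about one frame. Diffusion during the bleach broadens the depleted region and slows its recovery, however, and your model accounts for this. Supply it with the measured first postbleach profile and actual timing.

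I would run it as planned, choosing low-to-moderate expressers with matched brightness and geometry, and normalising for the fluorescence removed by the bleach. Compare each construct with EGFP in the same compartment, expecting p53 to be clearly slower in the nucleus. An LC3/EGFP ratio near 0.8 with full recovery is consistent with a free monomer, though it cannot firmly exclude a small partner. A ratio around 0.5 or below indicates larger complexes or transient binding, while incomplete recovery suggests a pool immobile over 17 s. Report effective diffusion coefficients, because recovery alone cannot distinguish a large complex from rapid binding.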